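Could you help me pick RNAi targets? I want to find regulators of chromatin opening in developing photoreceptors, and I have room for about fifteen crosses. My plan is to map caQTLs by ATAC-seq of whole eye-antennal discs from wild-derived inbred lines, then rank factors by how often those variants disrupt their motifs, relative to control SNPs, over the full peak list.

Keep that ranking, but also test within each cell population's regions. In this disc, doing so uncovers motifs that the full-list test misses, including those of known eye regulators.

Get the region sets from an independent single-cell ATAC atlas. Within each, run Fisher's exact test on how often caQTLs and controls raise or lower a Cluster-Buster score by more than 3. Take both from that set, so ordinary photoreceptor motif content doesn't look enriched. Adjust for every motif in every set, then divide your crosses between pooled hits and the new photoreceptor candidates.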